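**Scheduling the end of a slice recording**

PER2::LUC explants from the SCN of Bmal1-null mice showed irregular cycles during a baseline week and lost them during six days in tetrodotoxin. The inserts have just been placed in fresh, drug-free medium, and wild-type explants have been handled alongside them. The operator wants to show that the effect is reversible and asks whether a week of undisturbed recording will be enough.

Yes, leave the dishes sealed and record as planned. A single medium change becomes misleading when Bmal1-null explants have spent days in the cAMP pathway inhibitors MDL-12,330A or H-89. Those slices usually remain arrhythmic until they receive a second change. The drug here is tetrodotoxin, which blocks sodium channels, and both genotypes resume cycling immediately after its removal. There is no reason to schedule another washout.

Keep the cultures at 36 °C for the week. Subtract baseline drift from each trace, mark successive peaks, and compare the intervals with those from the same explant before treatment. Disregard an isolated peak just after the transfer, since fresh medium can produce one without a sustained rhythm.

Expect wild types to run close to 24 hours. Mutants should return to their uneven pattern, with intervals averaging around 18 hours and scattering by several hours. That irregularity is normal for them and counts as recovery. Report the fraction of each genotype that resumes cycling, and take restored rhythms as evidence that the effect was reversible.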